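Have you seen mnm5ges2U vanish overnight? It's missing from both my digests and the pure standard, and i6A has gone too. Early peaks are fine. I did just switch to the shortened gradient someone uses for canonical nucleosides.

The shortened gradient is almost certainly responsible. Both mnm5ges2U and i6A are much more hydrophobic than the canonical nucleosides, so they are probably staying on the column or eluting after acquisition ends. Losing the pure standard too, while early peaks look normal, fits that well.

Wash the column with 90 to 95% acetonitrile for 10 to 15 minutes, re-equilibrate, and inject the standard using your old method. Record the wash in the MS, as you may see the accumulated material come off. If both peaks return with the old gradient, your digests should only need reinjecting.

To keep a short method, retain its early section, then ramp to about 90% acetonitrile, hold for three minutes and re-equilibrate for around ten column volumes. The geranylated nucleoside will elute well after i6A. Use unscheduled MRM until you have the new retention times, and check that the borrowed method includes both transitions and does not divert late peaks to waste. Old retention windows can hide peaks that elute perfectly well.

If they are still missing under the old conditions, prepare fresh standard in some methanol in a glass vial and inject it unfiltered, since hydrophobic nucleosides stick to plastics and membranes. Run a blank before quantifying anything, because material retained from the short runs may carry over.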